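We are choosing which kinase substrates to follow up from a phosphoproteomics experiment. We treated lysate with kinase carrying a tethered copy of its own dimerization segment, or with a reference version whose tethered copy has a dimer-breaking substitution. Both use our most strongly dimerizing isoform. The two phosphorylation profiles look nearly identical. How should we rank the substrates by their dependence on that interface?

Hold off on ranking, because both kinases may be blocked. Tethering can keep a mutant segment bound to the intact interface, and a strongly dimerizing isoform may hold it more tightly still.

Build a new reference by scrambling the segment, retaining its composition and linker but displacing the contact residues. Compare it with unfused and native-tail kinase at equal concentrations in your lysate, since this control has little testing across proteins. If it matches unfused kinase and the native tail inhibits, repeat the profiling and rank sites by their scramble-to-native signal ratio.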